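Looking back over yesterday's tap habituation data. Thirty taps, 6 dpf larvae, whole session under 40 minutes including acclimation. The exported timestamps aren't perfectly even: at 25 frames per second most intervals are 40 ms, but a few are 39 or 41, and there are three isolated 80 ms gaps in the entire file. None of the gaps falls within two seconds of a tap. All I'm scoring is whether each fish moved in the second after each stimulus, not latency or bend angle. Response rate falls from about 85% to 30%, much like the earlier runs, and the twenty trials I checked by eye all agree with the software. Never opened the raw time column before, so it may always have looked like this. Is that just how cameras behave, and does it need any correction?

Yes, that's normal camera behavior, and your data need no correction. Intervals of 39 or 41 ms come from timestamp rounding or slight variation in when the computer logs each frame. The 80 ms gaps are almost certainly single dropped frames, and three in a session of up to 60,000 frames is negligible.

None of this can affect your score. You're asking whether a fish moved within a window of about 25 frames, and no gap falls in or near one of those windows. Even if one had, a fish that moved during the missing frame would usually still show up as displaced in the next. Timing at this scale would matter for latency or bend kinematics, but those need a much faster camera anyway.

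The real test of the scoring is the one you've already done. Twenty out of twenty trials agree by eye, and the fall from 85% to 30% matches your earlier runs. There's no reason to interpolate frames, exclude trials or reanalyze the older experiments.

If you ever write your own analysis script, select the response windows by timestamp rather than by counting frames from the start, since each dropped frame shifts the count by 40 ms. I'd only revisit the camera if gaps became frequent, lasted several frames or began coinciding with taps. For yesterday's run, keep the results as they are and carry on with the analysis.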